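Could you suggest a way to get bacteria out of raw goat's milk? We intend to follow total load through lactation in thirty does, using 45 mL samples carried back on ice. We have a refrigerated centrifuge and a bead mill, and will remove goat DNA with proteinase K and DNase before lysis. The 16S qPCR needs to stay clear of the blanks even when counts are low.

Start by asking what else will come down when you harvest the cells. When a scarce target sediments with an abundant protein, the two can pack into a mass that is hard to undo, and an agent that would have dispersed the protein beforehand may do less as a quick rinse.

Goat's milk contains plenty of casein, so I'd suspect this could push your leanest samples down among the blanks. In raw cow's milk with your kind of depletion, adding EDTA before centrifugation prevents a clotted pellet and gives three to four times the signal of treating the pellet afterward. Leftover casein probably gets in the way of proteinase K. Goat caseins differ in their proportions, so I can't promise the same gain.

I would begin by mixing each 45 mL with 3 mL of 0.5 M EDTA at pH 8.0 and 2 mL TE, making 30 mM EDTA. Then spin at 13,000 × g for 20 minutes at 4 °C. Before the season starts, try this against pellet treatment on replicate aliquots of one milk. If the benefit carries over, early addition should give unclotted pellets and lower Ct values. In that case, add EDTA first at every sampling through to drying off.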